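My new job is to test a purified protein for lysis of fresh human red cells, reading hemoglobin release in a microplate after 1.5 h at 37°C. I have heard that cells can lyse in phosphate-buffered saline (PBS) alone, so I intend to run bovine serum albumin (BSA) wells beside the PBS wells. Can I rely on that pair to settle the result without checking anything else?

Yes, in two cases. If both baselines agree and sit near my time-zero wells, I can use either. If they differ but my protein is clearly above both, it is hemolytic. So I will put them on one plate with time-zero and full-lysis wells, matching BSA to my protein's molarity and buffer as a starting guess.

The pair cannot settle a reading that equals PBS or lies between the two. Lysis in PBS alone has been reported for this sort of assay, and less with BSA is implied, but nobody has shown that proteins generally protect. Mine could be lowering background while causing lysis, or it could be harmless and lack a protection peculiar to albumin.

If PBS reads higher than BSA, I will therefore repeat with an unrelated inert protein, in triplicate at the test concentration. If that matches BSA, the protein control is my zero. If it does not, I will report both baselines and accept borderline activity only when it rises with dose or falls specifically with a mutant or inhibitor.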